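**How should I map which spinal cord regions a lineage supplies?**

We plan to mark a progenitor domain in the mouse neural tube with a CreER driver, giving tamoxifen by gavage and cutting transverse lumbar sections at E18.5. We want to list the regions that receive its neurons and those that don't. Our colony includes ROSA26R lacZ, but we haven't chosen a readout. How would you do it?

**Best answer**

Half of your list will rest on seeing nothing. An inherited label has to be switched on in the ancestor and still be expressed in the descendant, and failure at either stage looks just like an absence of descendants. A mistimed pulse or a quiet reporter would therefore make your domain seem to supply less of the cord than it does.

A blank in a ROSA26R map doesn't establish that no neurons arrived. With suitable drivers it labels most adult forebrain neurons, so suspect recombination first. Still, it appears to miss some neurons in the Fgf8-CreER and Fgf17-CreER forebrain lineages, for unknown reasons. That evidence is qualitative and labs disagree, so in the cord this is only a possibility to test.

Confirm that Cre is active before your neurons are born, remove any neomycin cassette from the driver, and compare pulses on successive days. Then cross the driver separately to ROSA26R and to the neuronal reporter Tau-lox-STOP-lox-mGFP-IRES-nLacZ. You need both, because the Tau line misses progenitors. Compare them at E18.5 with the same tamoxifen treatment and lumbar levels. Treat regions with labeled cell bodies (not just GFP-positive axons) only in the Tau cross as probable ROSA26R false negatives, and list those blank in both as having no detected contribution.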